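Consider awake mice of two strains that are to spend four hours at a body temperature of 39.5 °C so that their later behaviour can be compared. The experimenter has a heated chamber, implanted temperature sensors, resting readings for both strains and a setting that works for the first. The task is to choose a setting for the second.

Reusing the setting wrongly assumes that all strains balance heat alike. At equilibrium, production equals loss, so approximately P = k(body − chamber), where k describes how readily heat escapes. Hence chamber = target − P/k.

P/k is about 1 °C for C57BL/6J but 6 °C for C58/J, giving settings of 38.5 °C and 33.5 °C. Because P and k change with conditions, baselines cannot predict this: C58/J rests cooler, yet passes 40 °C in 38.5 °C air.

Therefore, start several degrees low, monitor each mouse, and climb 0.5–1 °C only after a plateau below target.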